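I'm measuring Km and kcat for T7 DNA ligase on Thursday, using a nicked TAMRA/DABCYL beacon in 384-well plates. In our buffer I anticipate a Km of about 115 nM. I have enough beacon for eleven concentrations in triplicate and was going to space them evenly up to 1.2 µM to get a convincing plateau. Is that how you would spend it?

Spend eight concentrations between 10 and 225 nM, and scout with 300, 600 and 1,200 nM. The beacon may become sluggish before your enzyme saturates, depressing apparent rates and both fitted constants. Stopping near twice Km costs precision but avoids that bias.

The limit, perhaps 300 nM, is not established across beacons, so fit only concentrations safely below any lag or downturn you see. Before calling a downturn inhibition, measure early product amounts by urea gel using quencher-free substrate. If the scouting wells are lag-free and agree with the gel, include them.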